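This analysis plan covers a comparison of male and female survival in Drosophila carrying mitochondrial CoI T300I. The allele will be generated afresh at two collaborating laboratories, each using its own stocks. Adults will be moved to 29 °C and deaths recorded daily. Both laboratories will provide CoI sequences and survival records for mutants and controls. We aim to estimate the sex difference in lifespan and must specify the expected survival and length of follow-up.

First, match each laboratory's maternal donor to the original mutant across the mtDNA coding region, requiring homoplasmic CoIII leucine 109. CoI sequences alone are insufficient, because temperature lethality depends on this otherwise harmless variant. The proline in most stocks, including tested w1118, rescues it. Transmit the matched mtDNA through females and reconfirm both sites before setting expectations. For leucine lines, predict death within five days and verify this in a pilot. For proline lines, predict control-like survival, analyse them separately, and remake the mutant from a leucine donor.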